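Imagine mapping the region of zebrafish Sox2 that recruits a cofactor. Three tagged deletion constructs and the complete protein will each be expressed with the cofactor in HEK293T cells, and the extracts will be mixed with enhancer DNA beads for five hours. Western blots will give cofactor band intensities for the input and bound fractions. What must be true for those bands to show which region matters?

Below saturation, bound cofactor is roughly input cofactor × (binding strength × surviving bait + background). Lost bait therefore mimics weak binding, and an early input cannot distinguish them. An N-terminal Oct4 truncation appears to suffer such loss in Expi293F lysate, where MG-132 appears to prevent it. Sox2 is untested, but protection is cheap. Before adding beads, supplement all extracts and binding buffers with 20 µg/mL MG-132 plus the usual cocktail. Then divide bound by input cofactor, subtract the cofactor-only ratio to remove background, and compare deletions at similar bait recovery.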